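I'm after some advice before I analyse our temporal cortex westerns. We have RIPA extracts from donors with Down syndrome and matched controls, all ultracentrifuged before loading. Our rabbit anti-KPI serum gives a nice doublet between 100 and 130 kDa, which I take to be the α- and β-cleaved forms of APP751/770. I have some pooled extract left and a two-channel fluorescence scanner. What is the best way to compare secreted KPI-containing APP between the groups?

That doublet may not be an α/β pair. In cortex, anti-KPI can pick up a band near 100 kDa that neither cleavage-specific antibody recognises, perhaps immature APP or APLP2. Counting it could create or conceal a group difference. This observation rests on one antiserum and few samples, so test yours first.

Run the pool on a 7.5% gel and co-probe with your serum and mouse cleavage-specific anti-sAPPα. Put anti-sAPPβ on parallel lanes if it is also rabbit. Find the KPI band overlapping the upper sAPPα band, ignoring the lower sAPPα band, which comes from KPI-free APP695. Measure that upper KPI band in a tight, fixed box ending at the trough above the 100 kDa band. Subtract clear background, normalise to total protein, and log the lower band as unidentified.

Report this as APP-KPI immunoreactivity. RIPA keeps full-length APP in solution despite your spin, and size will not reliably separate it from secreted forms. To address secretion, compare the upper band detected by each cleavage-specific antibody between your groups.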